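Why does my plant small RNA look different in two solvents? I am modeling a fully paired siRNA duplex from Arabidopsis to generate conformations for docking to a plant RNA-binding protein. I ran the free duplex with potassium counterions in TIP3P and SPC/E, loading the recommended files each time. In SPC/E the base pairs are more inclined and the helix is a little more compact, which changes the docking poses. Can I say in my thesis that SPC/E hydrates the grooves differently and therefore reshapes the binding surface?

Not from those runs alone. Open the files and compare the potassium entries. In one widely used family, the radius parameter is 1.59 Å for SPC/E and 1.71 Å for TIP3P, and the well depths differ too. The SPC/E ion spends more time touching phosphates and the major groove, which may compact the helix by reducing backbone repulsion. Adding the same number of ions does not make the same number bind.

To find out, repeat each simulation with the potassium borrowed from the other, using equal boxes and ion counts. Tally cations within about 3.5 Å of the duplex, and average inclination over replicates, skipping two pairs at both ends. Avoid end-to-end length, which fraying distorts.

Now ask how much inclination moves when only potassium changes. Average that over both waters and subtract it from your original gap to get water's share. If binding and shape travel with the potassium, say so in your thesis.

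That outcome is likely, though it has been checked for very little RNA. It will not tell you which setup is more realistic for docking.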